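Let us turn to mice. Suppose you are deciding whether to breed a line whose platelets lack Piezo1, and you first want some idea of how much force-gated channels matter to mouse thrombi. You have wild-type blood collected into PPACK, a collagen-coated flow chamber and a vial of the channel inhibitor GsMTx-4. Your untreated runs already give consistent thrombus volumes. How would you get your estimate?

Most of you would run blood with and without 2.5 µM GsMTx-4 and credit the difference to force sensing. But in human platelets that dose also takes about 40% off the calcium response through P2X1, a channel opened by ATP. Enzymes in whole blood clear stray ATP and keep P2X1 ready to support thrombus growth. Your difference could therefore include lost ATP signalling.

So silence P2X1 first, and ask what the peptide still does. Prepare four solvent-matched samples: vehicle, GsMTx-4, the P2X1 antagonist NF449 at 1 µM, and both drugs. The last two are the pair that matters. Divide the volume with both drugs by the volume with NF449 alone, subtract from one, and multiply by a hundred. That is the percentage sensitive to GsMTx-4 with P2X1 blocked.

Do not assume the doses transfer to mice. In washed mouse platelets with apyrase and external calcium, confirm that NF449 eliminates the calcium response to α,β-methylene ATP, and test GsMTx-4 alongside it. You will still need that knockout before naming Piezo1.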